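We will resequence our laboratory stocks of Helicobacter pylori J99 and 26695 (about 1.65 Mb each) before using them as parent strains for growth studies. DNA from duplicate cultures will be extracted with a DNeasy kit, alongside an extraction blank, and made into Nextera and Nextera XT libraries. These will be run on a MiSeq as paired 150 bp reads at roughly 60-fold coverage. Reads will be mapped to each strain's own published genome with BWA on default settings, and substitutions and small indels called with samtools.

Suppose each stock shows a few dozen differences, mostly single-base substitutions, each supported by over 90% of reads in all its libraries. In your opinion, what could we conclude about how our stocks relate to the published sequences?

For these calls to be wrong despite agreeing across cultures and library kits, the fault would have to lie in something they all share. A clean extraction blank says nothing about the two obvious candidates, the alignment and the reference.

BWA could misplace reads in the same way every time, particularly among paralogous outer membrane protein genes or other repeats, or misalign them beside an indel. To overturn your result, though, it would have to generate most of a few dozen calls, each with over 90% support. That is unlikely with paired 150 bp reads mapped to the strain's own genome. Correctly placed reads would normally dilute misplaced ones, giving mixed support, and ambiguous reads receive low mapping quality. A handful of calls might be affected, so inspect any that cluster, lie beside indels or have unusual depth, but this should not explain the overall pattern.

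The published genomes could also contain errors. Both are Sanger assemblies from the late 1990s, and an error rate of just one in 100,000 bases would give about 16 differences, so this could plausibly account for a fair share. Those calls would still be true differences from the published sequence, but they would not be mutations acquired by your stocks. Changes during passage are also plausible in an organism that mutates as readily as H. pylori, and your data cannot apportion the two.

I would conclude that your stocks really do differ from the published sequences at most or all of these sites, while being the expected strains. A few dozen differences is roughly 99.998% identity, whereas unrelated isolates differ at tens of thousands of positions. Record the variants as your parental baseline, check for coding changes that might affect growth, and compare later derivatives against these sequenced stocks.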